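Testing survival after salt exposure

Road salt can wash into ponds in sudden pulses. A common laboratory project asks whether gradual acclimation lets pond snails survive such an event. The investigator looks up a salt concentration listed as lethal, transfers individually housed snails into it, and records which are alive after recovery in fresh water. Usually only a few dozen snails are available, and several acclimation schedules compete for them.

It is tempting to leave just one snail unacclimated and credit all other survivors to acclimation. However, a listed lethal concentration may rest on a single animal, and many snails might tolerate even a slightly stronger solution in another laboratory. How often this happens is poorly known, so check with unacclimated snails in your own water.

Begin by finding the number, n, tested under comparable conditions. If none lived, survival could still be as high as 1 − 0.05^(1/n), the one-sided 95% limit. For six snails, that is 39%.

Until the baseline is verified, size the groups on the assumption that some controls will live. For 80% power at two-sided 5% significance, each needs about 16p(1 − p)/d² + 2/d animals, where p is the mean of the two survival rates and d is their difference. Planning for 30% against 80% gives about 20 per group. If snails are short, drop schedules first. Six per group is a minimum that reveals only very large effects.

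Assign snails randomly, expose both groups together, and compare them with Fisher's exact test. Score injury in both by criteria fixed beforehand.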